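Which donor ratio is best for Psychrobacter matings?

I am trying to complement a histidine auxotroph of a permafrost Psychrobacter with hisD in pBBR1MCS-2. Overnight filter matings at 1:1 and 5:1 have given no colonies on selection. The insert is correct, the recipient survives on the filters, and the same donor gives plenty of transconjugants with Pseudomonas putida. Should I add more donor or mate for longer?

I would change the replicon first. Your P. putida control shows that the donor transfers DNA, but says nothing about whether Psychrobacter can copy it. In some strains pBBR1MCS-2 apparently cannot replicate, and then no ratio will help.

Ask for a shuttle with a native Psychrobacter replicon, such as pPS-BR. Alternatively, you may rescue your backbone by inserting the replication gene, promoter and origin from a Psychrobacter plasmid unlike any in your isolate. Don't count on ColE1 instead.

Leave hisD out for now. Run parallel matings into your auxotroph with the empty shuttle and empty pBBR1MCS-2, and calculate transconjugants per recipient. That check matters because experience differs among labs, and people can complement with the plain vector in at least one strain.

If only the shuttle takes, replication was the likely obstacle. If neither takes, confirm both donors on P. putida, then look at selection, restriction and another replicon. Once you have colonies, purify them, recover intact plasmid and see what fraction stay resistant after drug-free growth for the length of your assay. Then move hisD over.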